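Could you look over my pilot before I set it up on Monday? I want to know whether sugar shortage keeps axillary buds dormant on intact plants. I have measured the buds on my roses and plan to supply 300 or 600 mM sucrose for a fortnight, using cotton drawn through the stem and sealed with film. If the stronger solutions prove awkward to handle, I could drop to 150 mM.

Keep your doses, but deliver them through a leaf. Both can crystallize along cotton, even under film, making sugar look ineffective through underdelivery. Dropping to 150 mM would abandon the range you want to test.

At each target node, cut away every leaflet except the innermost pair. Stand the freshly cut rachis, the central leaf stalk, directly in a supported 1.5 mL tube of solution without delay, to limit air entry. Replenish before the tip is exposed. One week in, snip off 0.5 cm for a fresh absorbing surface and return it to the liquid immediately.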